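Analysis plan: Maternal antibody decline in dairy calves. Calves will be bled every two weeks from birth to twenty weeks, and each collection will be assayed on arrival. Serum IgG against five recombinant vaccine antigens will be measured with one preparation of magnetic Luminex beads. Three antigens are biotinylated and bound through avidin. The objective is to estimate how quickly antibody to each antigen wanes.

A quick fit to readings from refrigerated beads could confuse the age of the reagent with the age of the calf. Weeks at 4°C can raise or lower signals from less stable antigens, particularly biotinylated ones, masking or exaggerating waning in ways that one plate correction cannot remove.

Each region will therefore be frozen at −80°C immediately after preparation, in ordinary storage buffer and protected from light, at 60,000 beads per single-plate tube. Tubes will be thawed only once.

At 24 hours, frozen and refrigerated beads will be compared on triplicate dilutions of positive bovine serum. Acceptance requires overlapping curves and a between-condition coefficient of variation generally below 10%. Failing antigens will be coupled fresh in small lots.

Because the six-month frozen limit reflects experience rather than formal stability data, each plate will carry newly thawed control serum, charted by antigen within the linear range. Trends in either direction will be investigated before log antibody level is regressed on age, allowing for repeated measurements of each calf.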